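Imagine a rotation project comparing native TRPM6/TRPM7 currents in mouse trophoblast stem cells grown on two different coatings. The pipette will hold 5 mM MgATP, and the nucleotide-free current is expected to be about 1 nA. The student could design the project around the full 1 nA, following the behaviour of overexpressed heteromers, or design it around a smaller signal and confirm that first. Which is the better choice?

Which design fits these cells?

The smaller signal does. Native TRPM6 weakens MgATP inhibition only about twofold, whereas heteromers overexpressed in HEK 293 cells are insensitive, for reasons not yet established.

How large should the current be?

Expect about 0.3 nA. Assuming complete block at saturation, the fraction left is 1 / (1 + (5/3.2)^1.8) in the solution with 2.7 mM EDTA.

How should the student confirm it?

Interleave 0 and 5 mM calculated MgATP in that solution. Keep the estimate if roughly 30% persists, and otherwise titrate and fit a new curve.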